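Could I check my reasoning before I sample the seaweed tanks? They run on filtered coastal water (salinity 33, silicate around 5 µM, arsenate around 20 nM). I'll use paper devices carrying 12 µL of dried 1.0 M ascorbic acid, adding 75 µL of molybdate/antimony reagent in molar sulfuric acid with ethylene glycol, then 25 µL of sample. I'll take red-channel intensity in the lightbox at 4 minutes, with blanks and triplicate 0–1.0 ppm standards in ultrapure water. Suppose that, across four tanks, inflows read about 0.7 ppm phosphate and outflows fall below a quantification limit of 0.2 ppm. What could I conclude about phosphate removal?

You could conclude that the tanks lower dissolved reactive phosphate by more than about 70%. Going from 0.7 ppm to below 0.2 ppm is a drop of at least 0.5 ppm, and you should report it as a lower bound because the outflows aren't quantified.

My first thought is that you're comparing seawater with standards in ultrapure water. However, molybdenum blue with antimony has little salt error, and your reagent dilutes the sample fourfold. Inflow and outflow also have essentially the same salinity, so a modest change in sensitivity couldn't create that drop.

What else could turn blue? Your inflow is roughly 7 µM, taking ppm as phosphate, so 20 nM arsenate adds about 0.3% at most. Silicate is comparable in concentration, but it reacts poorly in acid this strong over four minutes, so its contribution should be small too.

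I'd go ahead as planned. If all four tanks behave that way, you have consistent, substantial net removal by each tank as a whole, including the seaweed and its associated microbes.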